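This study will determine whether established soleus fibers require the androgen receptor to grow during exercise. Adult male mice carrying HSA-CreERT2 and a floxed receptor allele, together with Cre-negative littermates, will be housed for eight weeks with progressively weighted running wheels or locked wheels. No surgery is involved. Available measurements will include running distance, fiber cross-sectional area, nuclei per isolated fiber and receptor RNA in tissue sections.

A trained fiber contains its original nuclei plus others donated by satellite cells that running has activated. Those donors switch on the HSA promoter as they differentiate. Tamoxifen during training could therefore delete the receptor in them, probably ahead of fusion, and make a progenitor defect look like a fiber defect.

The primary analysis will accordingly include only mice whose five daily doses ended two weeks before wheel access, with no maintenance dosing. We will test the genotype-by-training interaction in fiber area, using the mouse as the unit.

Initial recombination efficiency, e, will come from myonuclei of locked-wheel animals. Restored expression will be reported as an outcome, using in situ hybridization within fibers and the estimated intact nuclear fraction, 1 − e × N0/N1. Here N0 and N1 are nuclei per fiber in sedentary and trained mice. A null result accompanied by substantial restoration will be classed as inconclusive.

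Because the supporting evidence is sparse, comes from surgical overload and differs among groups, we will assay sorted myogenic cells, differentiating cells included, on running days 3–7. Tamoxifen-dependent recombination will trigger a longer washout.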